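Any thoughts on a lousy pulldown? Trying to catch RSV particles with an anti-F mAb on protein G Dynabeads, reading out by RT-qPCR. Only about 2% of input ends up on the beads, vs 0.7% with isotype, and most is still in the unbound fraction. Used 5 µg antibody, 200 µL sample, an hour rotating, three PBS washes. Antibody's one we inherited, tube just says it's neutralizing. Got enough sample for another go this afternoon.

My first suspect is the antibody. Many neutralizing anti-F antibodies bind only prefusion F, which is lost as virus sits or is freeze-thawed. On strain A2, little may remain after sonication or a few days at 4 °C. This afternoon, run your antibody beside palivizumab or motavizumab, which bind both conformations, plus the isotype. Splitting your sample three ways is fine for qPCR.

For each, preload 5 µg antibody onto 50 µL beads for 20 minutes and wash, so free antibody can't compete. Rotate with sample for two hours at 4 °C, wash gently in PBS with 0.1% BSA, and lyse directly on the beads. Avoid Tween, including in the kit buffers, as it can damage the envelope.

If only the new antibody works, switch to it. If you have no alternative, try yours on virus harvested that day without sonication, and check that it actually loads by measuring A280 before and after bead incubation. IgM and IgA bind protein G poorly and need isotype-specific beads.

If both fail, much of your RNA may be in free nucleocapsids or debris without F, especially in a freeze-thaw lysate. Use clarified supernatant instead. Free F may also be occupying the beads, so add a tenfold diluted sample if you can. Better percentage recovery there points to saturation.

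Keep the input, unbound fraction and washes, and correct for their volumes. Fall back on a polyclonal anti-RSV antibody if you just need particles.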